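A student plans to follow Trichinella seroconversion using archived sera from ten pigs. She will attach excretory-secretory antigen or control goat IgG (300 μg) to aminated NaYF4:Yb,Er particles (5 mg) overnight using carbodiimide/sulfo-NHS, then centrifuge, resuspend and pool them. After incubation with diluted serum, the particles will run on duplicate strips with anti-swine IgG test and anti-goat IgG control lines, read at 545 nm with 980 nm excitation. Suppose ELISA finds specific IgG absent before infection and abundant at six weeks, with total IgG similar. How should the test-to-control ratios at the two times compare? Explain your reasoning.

If her strips all showed good control lines but missed seroconversion, I'd look first at competition on the test line. Anti-swine IgG captures free pig IgG as well as IgG on particles, and the goat control cannot reveal that. To erase the difference, free IgG would have to occupy nearly all the sites before the particles bound. Serum contains roughly 10–25 mg/mL, so this matters at low dilutions. Here the serum is diluted, the particles arrive alongside the free IgG, and each can bind through several antibodies. With total IgG similar at both times, I'd expect a weakened positive signal with the order preserved. A short dilution series will find the best separation.

The other route would be particles picking up pig IgG regardless of specificity, since no blocking step is listed. That would make the early sera look positive too. However, the activated esters will have largely hydrolysed overnight, 60 μg of protein per milligram of particles offers substantial coverage, and serum albumin competes for the remaining surface. Some background is likely, but it would have to rival the binding of abundant specific antibody to hide the change.

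The test-to-control ratio should therefore be clearly higher at six weeks. Specific IgG will bridge antigen-coated particles to the test line, whereas pre-infection sera should give only low background. The goat IgG particles should give a broadly steady control signal at both times. The rise reports seroconversion, although its size needn't match the ELISA fold change.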